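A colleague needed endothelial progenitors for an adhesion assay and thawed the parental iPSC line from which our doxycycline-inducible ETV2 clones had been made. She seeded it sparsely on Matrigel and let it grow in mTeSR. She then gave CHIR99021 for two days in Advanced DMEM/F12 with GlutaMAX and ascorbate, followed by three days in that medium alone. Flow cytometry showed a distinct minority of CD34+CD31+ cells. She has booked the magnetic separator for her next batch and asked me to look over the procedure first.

Most people would keep the established medium, enrich the positive cells and carry on, and that is the right course here.

There is a similar experiment in which I would object. When doxycycline-induced ETV2 is the only thing converting pluripotent cells, Advanced DMEM/F12 leaves most of them unconverted, and the insulin it contains is part of the reason. That experiment calls for a nearly confluent monolayer and three days of doxycycline in plain DMEM/F12, which gives a nearly pure population without net growth.

Her cells, however, are the parental line. They have no inducible ETV2, and CHIR99021 takes them through mesoderm by activating Wnt signaling. Her medium and seeding were developed for that route, where a mixed population is normal and sorting is part of the procedure. I told her to proceed as follows.

1. Seed single cells on Matrigel in mTeSR with Y-27632 at her usual density, and grow them for the usual interval.
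2. Give CHIR99021 for two days, at the dose established for this line, in Advanced DMEM/F12 with GlutaMAX and ascorbate.
3. Withdraw the CHIR99021 and feed the same medium for three more days.
4. Dissociate with Accutase, count viable cells and set aside a sample for CD34 and CD31 staining.
5. Enrich the remainder with CD34 magnetic beads, and check the purity of the retained fraction by flow cytometry.
6. Replate in endothelial medium, and confirm CD31 and CD144 expression before the adhesion assay.

She should use the number of cells recovered per well to decide how many wells to plate in future. If that number drops, the CHIR99021 dose and starting density are the usual things to check. Nothing in her result is a reason to change the medium, and the separator booking can stand.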